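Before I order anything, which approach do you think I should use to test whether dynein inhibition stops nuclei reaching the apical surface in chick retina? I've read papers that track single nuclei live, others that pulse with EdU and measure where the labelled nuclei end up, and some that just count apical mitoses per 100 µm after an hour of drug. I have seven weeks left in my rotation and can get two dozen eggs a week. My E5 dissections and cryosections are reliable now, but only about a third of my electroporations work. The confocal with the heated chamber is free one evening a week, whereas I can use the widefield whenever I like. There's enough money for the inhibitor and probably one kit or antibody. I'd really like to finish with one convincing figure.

Go with EdU, and spend the money on the kit. It uses your reliable sections and the widefield, and shows where a defined group of nuclei ends up. Live tracking is more direct, but seven evenings with unreliable electroporation is too risky. Apical mitotic counts alone are ambiguous, because dynein inhibition can both reduce arrivals and hold cells in mitosis.

I'd culture E5 eye cups with the lens and vitreous removed, using one eye for drug and the other for matched DMSO. Pulse with 10 µM EdU for 30 minutes, wash, and only then add inhibitor, so both start with the same labelling. Ciliobrevin D is a common choice. Pilot 25, 50 and 100 µM in serum-free medium, protected from light, and reject doses that cause pyknosis. Fix controls at zero, one, two, three and four hours, and choose the earliest chase with plenty of labelled apical nuclei, probably two to three hours.

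Cut 10 to 12 µm sections and score central retina blind, only where the cut is perpendicular. Measure each labelled nucleus's distance from the apical surface (the side facing the pigment epithelium) as a fraction of retinal thickness. Make your main readout the percentage in the apical 15%, since most labelled cells will still be in S phase and the mean position may barely move.

The main objection will be that the drug simply stalled the cell cycle. Score mitotic figures by DAPI in the same sections: labelled mitoses away from the apical surface argue for failed migration. If labelled mitoses vanish altogether, you can't separate the two, so try a lower dose or longer chase.

Allow two weeks for ordering and piloting, three for independent runs of four to six embryos, and two for analysis. Your figure would then show example sections, position distributions, paired apical percentages per embryo and ectopic mitoses.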